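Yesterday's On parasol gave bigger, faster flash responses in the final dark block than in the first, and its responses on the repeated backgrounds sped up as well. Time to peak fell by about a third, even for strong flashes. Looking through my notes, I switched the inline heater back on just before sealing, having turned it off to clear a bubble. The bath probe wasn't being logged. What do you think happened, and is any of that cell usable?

Most likely the bath was still warming during your first blocks. Warming speeds retinal responses considerably and can enlarge them at the ganglion cell. Lingering adaptation fits less well, because the speeding also appeared on matched backgrounds and with strong flashes.

The later data may well be usable:

1. Plot time to peak against time since sealing, separately for each repeated flash and background, and look for a plateau.
2. Compare the late kinetics with your other On parasols at normal temperature. If this was whole-cell, check that series resistance was stable too.
3. Keep the blocks after the plateau, using a repeated dim background as their reference, ideally near 0.05 R*/rod/s, provided its gain was steady by then. Avoid normalizing to the final dark block, since prior light can itself enlarge dim-flash responses in darkness. With the first dark block probably cold, this cell has no reliable dark-adapted gain.

Drop the early blocks rather than rescaling them, because amplitude and kinetics depend differently on temperature. If you can't establish a plateau, leave the cell out of the adaptation analysis, as warming and background effects are confounded.

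To check the timing, replay the heater interruption without tissue, at the same flow rate and with the probe where the retina sits. Next time, record the probe on a spare analog channel and wait for about five minutes of steady temperature before sealing.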